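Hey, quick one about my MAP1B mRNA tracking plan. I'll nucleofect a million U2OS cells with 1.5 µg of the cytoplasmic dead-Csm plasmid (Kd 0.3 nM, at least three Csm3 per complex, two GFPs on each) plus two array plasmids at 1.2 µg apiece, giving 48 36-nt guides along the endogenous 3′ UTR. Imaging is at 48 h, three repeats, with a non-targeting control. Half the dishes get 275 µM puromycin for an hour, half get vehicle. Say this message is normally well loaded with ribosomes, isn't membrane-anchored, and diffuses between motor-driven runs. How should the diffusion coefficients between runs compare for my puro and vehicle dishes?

Between runs, mobility depends mostly on how large the particle is and how much it snags in the cytoplasm. MAP1B has a coding region of roughly 7.4 kb, so a well-loaded message might carry around 25 to 35 ribosomes, or something over 100 MDa. An hour of 275 µM puromycin is ample to release the nascent chains and dismantle those polysomes.

I did wonder whether 48 tightly bound complexes could distort the message enough to hide that change. At roughly half a megadalton each including GFP, full occupancy adds about 25 MDa. That could slow both groups and soften the contrast, but the ribosome load you're removing is several times larger. The complexes also sit in the 3′ UTR, outside the path of translating ribosomes, and dead Csm doesn't cut its target. To erase the difference, labelling would have to shut down most translation, or most tracked spots would have to be ribosome-free decay fragments. Nothing in your setup points to either, and both groups carry the same label.

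With no membrane anchor holding it back, the stripped message should move more freely. Fit the diffusive segments separately from the motor runs, and compare across your three repeats. You should see higher diffusion coefficients in the puromycin dishes than in vehicle, at a rough guess by 1.5- to 2-fold, with the individual tracks overlapping between groups.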